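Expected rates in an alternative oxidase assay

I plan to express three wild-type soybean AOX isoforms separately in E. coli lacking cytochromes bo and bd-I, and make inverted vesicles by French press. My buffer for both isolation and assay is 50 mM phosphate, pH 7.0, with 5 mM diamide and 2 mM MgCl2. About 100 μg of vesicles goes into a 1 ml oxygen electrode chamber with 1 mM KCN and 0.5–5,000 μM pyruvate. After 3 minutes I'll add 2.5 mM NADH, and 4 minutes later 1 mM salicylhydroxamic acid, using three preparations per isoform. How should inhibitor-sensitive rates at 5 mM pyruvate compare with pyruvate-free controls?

Let's start with how pyruvate activates plant AOX. The enzyme is a dimer with a conserved regulatory cysteine on each subunit. When those cysteines are reduced, pyruvate can interact with them and stimulate activity. When they are joined in a disulfide, the enzyme has little activity and barely responds to pyruvate.

So which form will we have? Air oxidation during preparation might leave a mixture, but our buffer contains 5 mM diamide, a thiol oxidant that drives formation of this very disulfide. It is in large excess over protein thiols and is present through both isolation and assay. Inverted vesicles expose AOX directly to it. We would need a substantial reduced fraction to see normal activation, and that is unlikely for any of these wild-type isoforms. Three minutes with pyruvate will not break the bond, and NADH cannot reduce it directly.

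Could another oxidase confuse the reading? Our strain may retain cytochrome bd-II, and 1 mM cyanide may not silence it completely. That could be a noticeable share of a small total rate, but it should largely drop out when we subtract the rate remaining after salicylhydroxamic acid. It would not restore a pyruvate response.

We should therefore expect low inhibitor-sensitive rates that are about the same at 5 mM pyruvate as without it, with a nearly flat titration for all three isoforms. That would tell us nothing about their intrinsic pyruvate sensitivity. To measure activation, we should replace diamide with about 5 mM dithiothreitol during isolation and assay, keeping a diamide-treated portion as the oxidised control. We can confirm the two states on a non-reducing immunoblot after blocking free thiols, where reduced AOX runs as a monomer and oxidised AOX as a dimer.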